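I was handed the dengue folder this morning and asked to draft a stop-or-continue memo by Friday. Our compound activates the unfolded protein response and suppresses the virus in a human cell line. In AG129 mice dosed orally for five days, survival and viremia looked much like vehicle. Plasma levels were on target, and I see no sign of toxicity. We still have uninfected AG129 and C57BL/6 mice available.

I could get this picture from a useless drug, but also from a useful one tested in a host missing something it needs. AG129 mice have no type I or II interferon receptors, and knowing that our compound stresses the ER does not tell me it works without them. Friday's memo should therefore request a hold.

I need bone marrow macrophages from both strains, infected in parallel and given vehicle or compound at concentrations that spare viability. I'll measure viral RNA and infectious titer, checking that the C57BL/6 cells produce enough virus to show a drop. Since baselines may differ, I'll compute log10(vehicle titer / treated titer) separately for each strain and test the strain-by-treatment interaction.

If both respond, I can reasonably recommend stopping. If neither does, I'll suspect a cell-type-specific effect. If only C57BL/6 cells respond, the mouse failure settles little, and I'll propose primary human cells next. That would not justify advancement or prove interferon dependence. The evidence for this explanation is thin and my strains differ in background, so I'd check it by blocking the receptors in wild-type cells.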